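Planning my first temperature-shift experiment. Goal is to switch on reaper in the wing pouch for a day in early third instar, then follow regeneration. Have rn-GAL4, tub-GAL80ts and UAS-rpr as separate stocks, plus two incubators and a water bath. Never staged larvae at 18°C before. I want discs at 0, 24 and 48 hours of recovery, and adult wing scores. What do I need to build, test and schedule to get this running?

Build a tub-GAL80ts; rn-GAL4/TM6B stock, using a second-chromosome GAL80ts, and cross it to UAS-rpr. Allow about two months. If your GAL80ts is on the third, recombine it with rn-GAL4 or request the established rn-GAL4, UAS-rpr, tub-GAL80ts ablation stock. If UAS-rpr is X-linked, use it as the mother.

Set the incubators to 18°C and 30°C, then follow this schedule:

- On day 0, collect eggs for four hours at 25°C on yeasted grape plates and move them to 18°C.
- On day 2 or 3, transfer 50 newly hatched larvae per vial, since crowding disrupts timing.
- On day 7, warm the vials in the 30°C bath and hold them at 30°C for 24 hours.
- On day 8, cool them in 18°C water, return them to 18°C and dissect non-Tubby larvae for the zero timepoint.
- On days 9 and 10, dissect the 24 and 48 hour samples, aiming for 15 discs each.
- Score non-balancer adults from separate vials as 0, 25, 50, 75 or 100% of normal wing size. Keep collecting until eclosion ends, because damage delays development.

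Pilot shifts on days 6.5, 7 and 7.5, confirming early third instar by mouth hooks and anterior spiracles. Check ablation with cleaved Dcp-1 and Nubbin staining. Unshifted siblings and shifted controls lacking UAS-rpr should both have normal wings.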